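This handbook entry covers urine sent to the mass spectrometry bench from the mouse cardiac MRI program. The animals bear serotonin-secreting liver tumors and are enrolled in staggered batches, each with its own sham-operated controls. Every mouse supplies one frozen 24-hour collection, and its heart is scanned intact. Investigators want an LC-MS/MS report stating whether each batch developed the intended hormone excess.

1. Make unconjugated serotonin the primary analyte, because 5-HIAA can look normal in mice whose right valves are remodeling.
2. Add deuterated serotonin as the internal standard, since trace signals are vulnerable to losses and ion suppression.
3. Measure creatinine to correct for urine dilution, and report ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] against that batch's shams.
4. Never fail a batch on 5-HIAA alone, as you could discard a working model.
5. Check both analytes against valve volumes in your first batch, because support is limited and laboratories' findings disagree.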